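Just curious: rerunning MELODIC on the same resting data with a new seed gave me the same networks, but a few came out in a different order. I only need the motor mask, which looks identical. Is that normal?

Yes, that's normal. ICA starts from a random guess, so each seed settles on a slightly different solution. MELODIC then sorts the components by explained variance, and those with similar values easily swap places. Your motor mask is fine to use.

The only thing to watch is anything that refers to a component by number, such as a script or a list of noise labels, because those numbers belong to one particular run. Save the mask under a descriptive name and note the seed. If you rerun often, fslcc will find the matching component by spatial correlation with your saved motor map.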